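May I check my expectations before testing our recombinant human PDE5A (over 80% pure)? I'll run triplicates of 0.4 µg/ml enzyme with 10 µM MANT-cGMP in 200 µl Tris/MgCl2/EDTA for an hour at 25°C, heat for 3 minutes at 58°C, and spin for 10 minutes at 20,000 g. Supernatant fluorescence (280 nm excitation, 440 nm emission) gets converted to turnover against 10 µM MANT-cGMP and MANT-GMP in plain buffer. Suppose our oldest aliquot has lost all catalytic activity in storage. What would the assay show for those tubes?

The assay works because the MANT group's fluorescence changes when the cyclic phosphate is opened. With excitation at 280 nm, MANT-cGMP is brighter than MANT-GMP, so turnover is the fraction of the way a sample has fallen from the substrate standard to the product standard. Dead enzyme makes no product, and the cyclic phosphate will not hydrolyse appreciably in an hour at 25°C or three minutes at 58°C.

Your tubes do contain protein that the standards lack, so I wonder whether that could move the signal by itself. At roughly 100 kDa per subunit, 0.4 µg/ml is about 4 nM, or around 10 nM if yours is just the catalytic domain. Against 10 µM nucleotide, even one molecule bound per subunit would affect only about 0.1% of the dye or less. The protein's absorbance at 280 nm is roughly 0.0004 per centimetre, so it cannot shade the sample, and its tryptophans emit mainly near 340 nm, with a negligible contribution at 440 nm at this concentration. The impurities are scarcer still. None of that would be visible, even if the heating and spin removed no protein at all.

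So those tubes should read the same as your 10 µM MANT-cGMP standard, which converts to 0% turnover. Expect the triplicates to scatter a little on either side of zero from pipetting and reader noise.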